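Today I read about how false mutants can appear in lineages that should be normal. Genotyping nuclei from amplified transcripts can produce them when every well-supported molecule is accepted, possibly through hybrid molecules or mistaken cell barcodes.

I also read that failed gene disruptions overstate how many genes malaria parasites need. Some constructs just don't work, and repeating the selection repeats the defect. Both methods turn a small share of a large ordinary population into exceptions.

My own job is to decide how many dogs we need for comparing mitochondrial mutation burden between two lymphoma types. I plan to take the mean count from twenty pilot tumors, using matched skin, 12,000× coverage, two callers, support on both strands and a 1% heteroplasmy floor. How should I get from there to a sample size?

That mean also depends on exceptions sifted from a vast normal background, so recurring errors could make up much of it. Misread bases would be my false mutants, and calling the same reads twice would be my repeated selection. An inflated mean could promise too much power, and I'd enroll too few dogs.

Human tumor calls at 1–5% can retain T>G-rich artifacts through all these safeguards. I can only suspect that in dogs, so I'll compare the pilot's 1–2%, 2–3% and 3–5% spectra with its calls above 5%. If they differ, or are too sparse to judge, I'll calculate enrollment from the burden above 5%.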